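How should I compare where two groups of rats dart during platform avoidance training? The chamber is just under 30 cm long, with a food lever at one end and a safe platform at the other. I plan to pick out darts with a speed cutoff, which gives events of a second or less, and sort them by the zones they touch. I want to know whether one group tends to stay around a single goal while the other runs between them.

Label every dart twice: once from onset to offset, and once from 1 s before onset to 1 s after offset. Use the same four categories each time (platform only, lever only, both, neither), and run the same group comparison on each set.

Your current plan finds where the rats move fast, but your question concerns where they come from and go. In this task, that extra second on each side can make a large group difference in single-goal darts undetectable, and can bring out differences you couldn't see before. Other findings, such as a difference in darts touching neither goal, can survive.

The reason isn't settled. The cutoff may keep just the quickest stretch of a crossing, or the wider window may link movements that were separate. So don't treat the second set of labels as the correct one, since added track can only keep or add zones. Before describing a dart as part of a crossing, confirm on video that the movement between goals was unbroken.

Report both analyses, and say which conclusions change.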